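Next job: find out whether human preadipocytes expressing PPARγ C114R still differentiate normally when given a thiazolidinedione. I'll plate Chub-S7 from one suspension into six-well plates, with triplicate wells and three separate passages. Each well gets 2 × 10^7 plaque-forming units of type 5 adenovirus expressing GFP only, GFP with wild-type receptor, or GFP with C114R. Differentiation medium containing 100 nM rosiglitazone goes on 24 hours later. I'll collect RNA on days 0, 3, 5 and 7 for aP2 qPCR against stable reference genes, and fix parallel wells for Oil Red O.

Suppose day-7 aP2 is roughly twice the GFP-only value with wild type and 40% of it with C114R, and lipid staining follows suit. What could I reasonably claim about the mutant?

I imagine one preadipocyte taking up virus. Over the next day it makes GFP and the added receptor, so that receptor is present when rosiglitazone arrives. Its own PPARγ then rises, activates aP2 and promotes lipid storage. Extra wild-type receptor helps. C114R has a disrupted DNA-binding zinc finger, but retains the regions that bind ligand, RXR and coactivators. If it were merely inactive, my cell should behave like one given GFP alone.

Could unequal delivery produce this pattern? I'm giving roughly tens of infectious units per cell, matched across viruses, to cells from one suspension, and the capsids are identical. Poor delivery of the mutant would move aP2 towards the GFP value, so it cannot explain a fall to 40%. That preparation would instead have to deliver enough excess virus to suppress differentiation nonspecifically. This is unlikely with matched titres, and should show as brighter GFP or unhealthy cells. Modest differences could change the effect sizes, but hardly their opposite directions.

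Is my cell still expressing the receptor on day seven? The viral genome is episomal, but a confluent, differentiating cell divides little, so expression should last through the week, especially the decisive early days. Any fading would tend to weaken the inhibition. The agreement with Oil Red O also tells me that the effect extends beyond a single PPARγ target gene.

I could reasonably claim that C114R lacks the wild-type receptor's ability to enhance differentiation and inhibits rosiglitazone-stimulated adipogenesis in Chub-S7 cells, leaving aP2 about 60% below the vector control and fivefold below wild type. Falling below GFP alone supports dominant-negative interference with endogenous PPARγ. I'd document comparable GFP and receptor expression, and limit the claim to overexpression at 100 nM rosiglitazone, since this doesn't establish the mechanism or the size of the effect in a heterozygous carrier.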